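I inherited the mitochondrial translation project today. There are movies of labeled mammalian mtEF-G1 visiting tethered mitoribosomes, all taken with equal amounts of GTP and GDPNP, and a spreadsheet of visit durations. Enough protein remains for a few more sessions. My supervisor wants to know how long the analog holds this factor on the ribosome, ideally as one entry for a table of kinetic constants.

I can't yet call this a constant. Bacterial EF-G apparently swaps GDPNP for GTP while bound, so more analog stretches its stalls severalfold. That is a kinetic inference, and my factor needs its own test.

I'll run GDPNP:GTP at 1:5, 1:1 and 3:1 with the total unchanged, plus GTP alone. I'll fit two exponentials separately to each and correct for bleaching. If only the slow fraction grows, one table entry is fair. If the slow lifetime grows too, that supports exchange, and I'll list each lifetime beside its ratio.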